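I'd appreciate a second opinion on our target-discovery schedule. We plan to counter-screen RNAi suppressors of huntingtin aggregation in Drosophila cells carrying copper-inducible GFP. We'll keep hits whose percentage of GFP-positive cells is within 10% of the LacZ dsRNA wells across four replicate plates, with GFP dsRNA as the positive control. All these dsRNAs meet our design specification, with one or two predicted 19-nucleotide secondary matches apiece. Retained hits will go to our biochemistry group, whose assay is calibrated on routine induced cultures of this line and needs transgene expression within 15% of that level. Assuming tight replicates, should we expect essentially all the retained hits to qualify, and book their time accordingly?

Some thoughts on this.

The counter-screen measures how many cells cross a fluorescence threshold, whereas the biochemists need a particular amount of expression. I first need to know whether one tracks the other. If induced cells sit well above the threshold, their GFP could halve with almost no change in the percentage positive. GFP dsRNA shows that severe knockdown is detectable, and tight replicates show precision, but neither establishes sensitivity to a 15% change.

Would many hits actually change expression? They could, since making less huntingtin is an easy way to suppress aggregation. The filter removes such hits only if its reference is neutral, and I notice that the one or two secondary matches apply to LacZ too. A stray match in a hit affects one result, whereas a match in the control affects every comparison.

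If LacZ dsRNA silences something needed for expression, hits that lower GFP just as much will pass as unchanged. The biochemists would then spend their time outside the assay's calibration, pursuing supposed aggregation regulators that merely reduce protein supply. Four plates would reproduce that bias faithfully. I cannot tell whether this control is biased, but matching it would be reassuring only once it was shown to match routine cultures.

I would not expect essentially all to qualify on this evidence. I would first compare GFP intensity per cell in identically induced untreated cells, LacZ wells and a second control without predicted matches. Then I would book only hits within 15% of the untreated level.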